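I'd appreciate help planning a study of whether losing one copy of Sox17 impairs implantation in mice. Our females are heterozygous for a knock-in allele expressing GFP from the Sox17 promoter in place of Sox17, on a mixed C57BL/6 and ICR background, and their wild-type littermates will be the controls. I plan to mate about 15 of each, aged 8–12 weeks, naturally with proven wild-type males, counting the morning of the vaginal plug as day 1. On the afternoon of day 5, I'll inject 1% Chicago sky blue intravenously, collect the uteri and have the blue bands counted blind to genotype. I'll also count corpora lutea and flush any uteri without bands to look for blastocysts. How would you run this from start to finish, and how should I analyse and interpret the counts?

Chicago sky blue leaks through permeable vessels at attachment sites, so each band marks an implantation. GFP toxicity is an unlikely confounder, since single-copy GFP is generally well tolerated and widely expressing mice breed normally.

Run it as planned, sharing males across genotypes. Inject about 0.1 mL, wait roughly three minutes, euthanize, count bands and corpora lutea, and flush unbanded uteri.

Treating each female as the unit, compare bands per corpus luteum by quasibinomial regression, and report the proportion without bands. Fewer bands with normal corpora lutea and recoverable blastocysts indicates failed or delayed implantation, supporting Sox17 haploinsufficiency. Fewer corpora lutea suggests reduced ovulation, while absent blastocysts suggests earlier failure.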